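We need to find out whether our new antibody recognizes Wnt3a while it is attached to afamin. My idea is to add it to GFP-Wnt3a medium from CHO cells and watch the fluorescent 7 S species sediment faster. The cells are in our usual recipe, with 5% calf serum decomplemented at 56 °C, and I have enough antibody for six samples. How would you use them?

Change the serum before spending any antibody. Decomplementing reduces formation of the afamin complex, so your target will be scarce and most Wnt3a will already sediment faster, obscuring a shift. Prepare media from one lot left unheated, heated, or heated and topped up with purified afamin. Run each with and without antibody, comparing the 7 S area fractions. Even unheated serum should leave around half the fluorescence in large assemblies, which apparently still signal and come apart with Wnt-binding partners. That estimate comes from L cells, so examine your antibody-free CHO samples first.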